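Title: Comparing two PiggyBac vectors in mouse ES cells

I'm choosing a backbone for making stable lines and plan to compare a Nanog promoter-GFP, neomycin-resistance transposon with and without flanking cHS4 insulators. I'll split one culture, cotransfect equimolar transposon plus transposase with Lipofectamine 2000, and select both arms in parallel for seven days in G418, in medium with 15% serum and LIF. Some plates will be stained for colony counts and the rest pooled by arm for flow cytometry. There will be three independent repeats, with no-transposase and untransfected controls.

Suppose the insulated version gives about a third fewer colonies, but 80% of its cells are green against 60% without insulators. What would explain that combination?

I notice that these two numbers measure different stages. Colony count reflects delivery, integration and enough neomycin resistance to survive, while the green fraction reflects expression among the survivors. Nothing requires them to move together.

Full-length cHS4 copies add roughly 2.4 kb, and a larger plasmid can transfect and transpose less efficiently even at equal molarity. Insulators can also cut the resistance cassette off from helpful nearby enhancers. Either could cost a third of the colonies. Once the transposon is integrated, cHS4 can protect the weak Nanog promoter from repressive chromatin, leaving more cells green.

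I do wonder whether GFP is reporting cell state, since Nanog fluctuates in serum and LIF. To explain the result, though, one arm would need about twenty percentage points more Nanog-low cells. Both come from one culture and share medium and timing, and a modest difference in colony density is unlikely to do that across three repeats. Nanog heterogeneity more plausibly helps explain why neither arm reaches 100%.

I also consider cells surviving on unintegrated plasmid. They would have to make up a sizeable share of one pool, which is unlikely after a week of rapid division under selection, and the no-transposase plates will show this directly.

My reading is therefore an ordinary trade-off: the insulated vector establishes stable colonies somewhat less efficiently, most likely because of its size, but expresses more reliably once integrated. If cell fractions roughly track colony fractions, 100 uninsulated colonies give about 60 green ones, while 67 insulated colonies give about 54. That is a similar yield with fewer duds to screen, although these numbers alone can't separate protection from silencing from the loss of poorly expressing integrants. I would choose the insulated backbone, scale up the transfection if needed, and check that expression holds over several passages without G418.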